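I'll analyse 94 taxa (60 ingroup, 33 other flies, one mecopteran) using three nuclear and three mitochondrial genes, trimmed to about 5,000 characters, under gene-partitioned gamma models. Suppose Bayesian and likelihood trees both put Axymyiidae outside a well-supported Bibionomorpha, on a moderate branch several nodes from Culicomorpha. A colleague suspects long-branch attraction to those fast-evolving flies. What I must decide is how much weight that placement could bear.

Let's draw what long-branch attraction would predict. Two lineages accumulate so many changes that chance matches pull them together, so we would expect a long axymyiid branch beside or within Culicomorpha. We have a moderate branch several nodes away. The attraction would have to be strong enough to pull it out of Bibionomorpha, yet leave it nowhere near the supposed attractor. With 33 other flies breaking up the branches and models allowing for rate variation, that is unlikely. The distant mecopteran could misplace the root, but moving the root among the other flies would not put Axymyiidae inside Bibionomorpha.

Next, we ask whether Axymyiidae differs from the comparison taxa in something besides ancestry. Mitochondrial base composition or missing genes could matter, and gamma rates correct neither. Both analyses share the alignment and similar models, so their agreement would not cancel such an error. Still, the bias would have to overcome the signal holding Axymyiidae inside the group, and nothing described suggests one that large. Checking gene coverage and running the nuclear genes alone would address it cheaply.

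Finally, we need to see which branch carries the support. A well-supported Bibionomorpha without Axymyiidae is evidence that the family lies outside that core. It does not tell us the family's closest relative. If the intervening nodes are weak, Axymyiidae could still be sister to the core, and including it would then be partly a matter of definition.

We can give the exclusion substantial weight as a six-gene result, and attraction to Culicomorpha is a poor explanation for it. We should report Axymyiidae as outside Bibionomorpha as sampled, trusting its exact position only as far as the neighbouring nodes are supported. A rerun without Culicomorpha would answer the colleague directly, and the exclusion will most likely hold.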